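A common protocol rewards whichever candidate it happens to fit. New RNA polymerases, for example, are often screened in the slightly alkaline buffer devised for the standard enzyme. Those that work best in mild acid make little RNA there, and useful enzymes get thrown away.

Similarly, an hour in hot, weak acid releases lipid A from the outer coat of many bacterial strains, yet can leave another strain's mostly attached, possibly because of different sugars. Both low yields say as much about the conditions as about the material.

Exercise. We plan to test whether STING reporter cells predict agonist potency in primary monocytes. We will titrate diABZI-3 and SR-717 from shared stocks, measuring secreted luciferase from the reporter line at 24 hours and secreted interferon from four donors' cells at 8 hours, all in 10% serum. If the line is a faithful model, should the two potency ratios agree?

Solution. Each assay imposes its own single setting on an unlike pair, so each may reward a different member. Duration acts here as the buffer or acid treatment did, with diABZI-3 as the candidate shortchanged by a brief protocol. In reporter cells its EC50 can fall roughly a hundredfold between these times, against about twofold for SR-717, and the reason is unsettled. If monocytes behave likewise, they will show a much smaller gap, and we could reject a faithful model.

Potency ratios can depend so strongly on readout time that they must be compared at matching hours. Measure whole curves at both 8 and 24 hours in both cell types, extending the dilutions a hundredfold. Don't borrow the reporter's shift as a correction factor. Follow STING phosphorylation over the first several hours at each compound's 8-hour EC80 to compare onset, and measure secreted interferon from both cell types before attributing any remaining difference to the cells.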